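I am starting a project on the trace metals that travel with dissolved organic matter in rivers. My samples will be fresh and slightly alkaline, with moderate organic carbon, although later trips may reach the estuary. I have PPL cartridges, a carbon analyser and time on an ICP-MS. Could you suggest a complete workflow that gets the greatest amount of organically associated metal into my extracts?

The decision that matters most is to load your fresh water at pH 2. Leaving it near pH 8 sounds sensible, since acid releases metals from ligands. However, PPL holds charged molecules poorly, so most of the ligands you protected would never reach the extract. Once they are protonated, you keep around four times as much organic matter.

Think of the balance as metal yield ratio = carbon yield ratio × fold change in metal per carbon. Copper loses about half per unit carbon and still doubles overall. Nickel also roughly doubles, cobalt roughly quadruples, and chromium increases tens of times from almost nothing.

Begin by filtering, and save subsamples for dissolved carbon and metal totals. Add trace-metal-grade HCl to the remainder until it measures pH 2. Prepare the cartridge with methanol, followed by 0.01 M HCl. Apply the water slowly, staying within about 1 mmol carbon per gram of sorbent; 0.5–1 g usually handles a litre.

Next, wash with two cartridge volumes of 0.01 M HCl and dry the bed with nitrogen. Elute using at least 5 mL methanol per gram, and find the volume by weighing. Fully evaporate a portion, take it up in 1 M nitric acid with rhodium as the internal standard, and sonicate for 10–15 minutes before ICP-MS.

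Recovery is the metal extracted over the total dissolved metal applied, and it may reach only about a tenth for copper and cobalt. Totals obtained with chelating resin need prior UV digestion to avoid underestimating cobalt.

Because few waters underpin these expectations, compare replicate extracts of a typical sample at each pH, examining blank-corrected yields and metal/carbon ratios. Watch the chromium blank. Describe your values as extractable by PPL at pH 2, and add natural-pH extractions if intact complexes matter. From salinity 17 or so, natural pH does at least as well for copper and nickel, while cobalt generally still benefits from acid.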